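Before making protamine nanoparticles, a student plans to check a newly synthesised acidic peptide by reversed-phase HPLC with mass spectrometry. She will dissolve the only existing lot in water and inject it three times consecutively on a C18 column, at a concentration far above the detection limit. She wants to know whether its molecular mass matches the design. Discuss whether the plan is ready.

Model answer: Repeated injections expose one set of surfaces to a concentrated solute. Solids can keep some of what touches them and contribute unwanted signal later, much as agarose around microbes possibly holds fluorescent dye and obscures faint cells.

An acidic peptide injected without protamine may indeed remain partly in the system and elute in the following run. In a loading assay, that can flatten the calibration and understate loading, which is why standards and supernatants there receive equal added protamine.

To mislead, however, retention must change a quantity being used or mix samples that need distinguishing. This student wants only a molecular mass. Losing some molecules does not change the mass of the rest, and anything carried forward comes from the same lot. She should run the three injections as planned and compare the observed mass with the calculated one.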